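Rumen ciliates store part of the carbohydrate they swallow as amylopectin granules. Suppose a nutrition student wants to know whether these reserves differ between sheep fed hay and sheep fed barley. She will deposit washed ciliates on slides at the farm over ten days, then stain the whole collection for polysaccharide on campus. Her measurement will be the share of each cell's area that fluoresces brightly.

Most people would put the waiting slides in freezer-cold methanol, remembering that glycogen leaches into water. Amylopectin granules, however, are insoluble, so that precaution has little to offer. It can also cost signal. In Toxoplasma cysts, methanol fixation and storage at −20 °C weaken periodic acid–Schiff (PAS) fluorescence. Relative trends remain, but less area clears a fixed brightness threshold, and reserves look smaller.

The better starting point is to **fix for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), then hold the slides in PBS at 4 °C**. Handle both diets alike, stain them together and photograph them at one unsaturated exposure. For each cell, divide the bright pixels by the total pixels.

The evidence for dimming is qualitative and may not extend to ciliates, so the student should first try both fixations on a divided sample. Because no safe storage limit is established, she should also compare portions held in buffer for one day and ten days. None of this justifies keeping soluble glycogen in buffer.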